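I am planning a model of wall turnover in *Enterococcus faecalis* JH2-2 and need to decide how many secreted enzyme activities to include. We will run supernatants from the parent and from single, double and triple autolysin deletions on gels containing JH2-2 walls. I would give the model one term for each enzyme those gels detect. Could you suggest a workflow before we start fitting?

Settle the enzyme list first, because those gels will omit AtlE, and your fit could assign any contribution it makes to other enzymes. AtlE becomes visible on autoclaved cells of the weakly cross-linked JH2-2 Δ*ponA* Δ*pbpF* Δ*pbpZ* strain. It remains open whether cross-linking or the handling of cells and gels makes the difference, so prepare the parent alongside it.

Take both to approximately OD600 0.3, autoclave, and strip half of each with trichloroacetic acid. Wash them and cast four equally loaded gels. Keep the unstripped pair, as acid treatment blocks AtlE digestion in suspension even though it can help other enzymes.

Apply 20 µL of each overnight supernatant, with a known hydrolase and a negative control. Incubate for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton. Confirm extra bands by deleting and restoring their genes.

Then measure rates separately on normal, unstripped JH2-2 walls in suspension. Build the model from those rates, including AtlE as a candidate and allowing a term for undetected activity.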